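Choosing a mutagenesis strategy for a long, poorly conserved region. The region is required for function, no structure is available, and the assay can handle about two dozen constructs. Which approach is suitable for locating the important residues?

Use block substitution scanning, which locates important sequence while preserving length. Divide the region into about twelve blocks, typically 10 to 20 residues each, and replace each with an equally long mix of alanine, glycine and serine. If your only evidence is one large deletion, let the blocks cover both flanks too, since deletions can disable an intact neighbor. Include two whole-region controls, a scramble and an unrelated linker of equal length, to test whether composition or length alone is enough. If both work, the region is probably a spacer for this activity.

Spend the remaining ten constructs on the hits, first substituting groups of three to five residues with alanine, then single residues. Check expression and localization before trusting any inactive mutant.

Nested truncations are more economical if the region is terminal. If no block matters but the unrelated linker fails, suspect redundant features, and mutate a whole class together, such as aromatic or acidic residues.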